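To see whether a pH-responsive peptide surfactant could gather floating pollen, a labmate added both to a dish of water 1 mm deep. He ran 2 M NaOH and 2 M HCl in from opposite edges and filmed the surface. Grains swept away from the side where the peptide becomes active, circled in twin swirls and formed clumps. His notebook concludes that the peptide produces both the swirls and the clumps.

That conclusion is premature. Feeds this concentrated can create twin swirls in a millimetre of water on their own, possibly by buoyancy, so the direction of motion does not implicate the peptide. He should repeat the run without peptide, keeping both feeds, their rates and the depth unchanged. He should then compare flow maps and speeds, and count clumps as a separate outcome. If the swirls remain but the clumps go, the feeds suffice for circulation and the peptide is needed for gathering. Substituting water feeds would not establish this.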